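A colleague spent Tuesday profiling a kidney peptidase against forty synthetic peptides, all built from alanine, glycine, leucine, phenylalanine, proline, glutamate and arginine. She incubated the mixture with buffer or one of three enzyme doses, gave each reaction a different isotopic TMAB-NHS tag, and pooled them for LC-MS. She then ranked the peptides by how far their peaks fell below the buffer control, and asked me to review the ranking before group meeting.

Her approach is sound. TMAB ratios can mislead when impurities in the individual reagents iodinate Tyr or His or cyanylate Cys, draining the expected peak in some channels regardless of enzyme activity. That normally calls for a side-product search and the removal of every peptide with those residues. However, none of her seven amino acids is a target of these reactions, so there is nothing to remove. She should keep all forty peptides, calculate cleavage as 1 − enzyme intensity / control intensity, confirm that losses grow with dose, and present her ranking.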